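The size of any pool depends on what drains it as well as on what feeds it. A small pool cannot, by itself, tell us which process has changed.

Autophagy, the cell's recycling system, illustrates this. It both generates and consumes the marker LC3-II. In cells that already recycle briskly, a stimulating drug can accelerate consumption so much that the marker falls, and a good batch is rejected. Blocking degradation prevents the fall and exposes the overlooked drain.

**Worked case**

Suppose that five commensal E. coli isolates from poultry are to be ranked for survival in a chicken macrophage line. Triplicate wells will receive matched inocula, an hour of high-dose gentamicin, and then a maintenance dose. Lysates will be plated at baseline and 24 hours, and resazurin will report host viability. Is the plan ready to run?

Here the pool is the intracellular population, and the plan attributes all losses to killing. Live exit would be a second drain, with gentamicin destroying the evidence. Like the good drug, a hardy isolate could be marked down for a low reading. Release can differ tenfold among E. coli isolates in human THP-1 macrophages. In chicken cells it is a suspicion, but resazurin cannot dismiss it, because a few dying cells can eject bacteria while bulk metabolism looks normal.

Add a release measurement before starting. This drain need not be blocked, since its contents can be collected. Two hours before harvest, wash twice, plate the last wash to check carryover, and add antibiotic-free medium. Then plate the entire supernatant and the same well's lysate. Check each isolate for growth by timed colony counts of macrophage-free supernatant, since optical density misses early divisions, and shorten the window if counts rise. An isolate with low retention but high release cannot be called a poor survivor.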